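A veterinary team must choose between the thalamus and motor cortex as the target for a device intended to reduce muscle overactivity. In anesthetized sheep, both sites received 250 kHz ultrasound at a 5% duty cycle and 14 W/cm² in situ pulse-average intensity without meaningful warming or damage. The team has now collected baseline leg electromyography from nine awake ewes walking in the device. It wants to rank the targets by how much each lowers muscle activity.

**What should the team do first?**

It should find an intensity that leaves each ewe undisturbed along each beam path. It gives about ten seconds of sonication, lowers the output after any head shake or sudden movement, and tests again. Roughly 5 W/cm² is a reasonable expectation, but that figure is too thinly supported to replace individual testing.

**Why could using 14 W/cm² select the wrong target?**

Most ewes may react to it once awake, even with a low duty cycle and undamaged tissue. Suppression amounts to only several percent, so the resulting movement could swamp it. The ranking might then reflect which beam path disturbs the animals less.

**How should the targets then be ranked?**

For each ewe, the team should use an intensity tolerated at both sites, randomizing them with matched off-target and no-ultrasound sessions. After removing unrelated movement on video, it calculates 100 × (amplitude − baseline) / baseline for both legs in 30-second segments of rectified signal. The better candidate gives the larger reversible contralateral decrease relative to controls, provided the difference exceeds its uncertainty.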